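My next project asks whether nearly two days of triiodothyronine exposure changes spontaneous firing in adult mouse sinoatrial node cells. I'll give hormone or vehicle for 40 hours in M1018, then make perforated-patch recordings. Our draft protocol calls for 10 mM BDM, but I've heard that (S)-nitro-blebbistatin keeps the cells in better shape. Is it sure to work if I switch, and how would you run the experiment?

It is the best starting choice, though results vary enough between labs that you should confirm it on your own preparation. For your cells, medium and timing, 20 µM (S)-nitro-blebbistatin maintains length and spindle shape, and firing rate and cAMP responses after washout are similar to those of fresh cells. In 10 mM BDM, cells become short and round by 40 hours. You would still find a few attractive ones to patch, but your hormone result would rest on that minority.

Begin with three isolations without hormone, each shared among drug-free, BDM and (S)-nitro-blebbistatin dishes.

1. Seed the cells on laminin in 10.7 g/L M1018 supplemented with 10 mM HEPES, 4 mM sodium bicarbonate, 1× penicillin-streptomycin-glutamine, 10% fetal bovine serum and the assigned drug.
2. Give them four hours at 37°C under 5% CO2, then replace the medium with a serum-free version containing that same drug.
3. At 0 and 40 hours, image wide fields picked at random, without searching for good cells.
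4. Work out 100 × elongated cells / all cells, making sure the rounded ones are counted. Take lengths along the midline, and track the number of cells per field to see whether any are detaching.
5. Choose the nitro compound if it comes out ahead. Your draft can stand if BDM keeps the cells well and does just as good a job, provided you confirm their function. If every dish deteriorates, troubleshoot the isolation, medium and doses before adding hormone.

If there is no room for this pilot, go directly to 20 µM (S)-nitro-blebbistatin.

For the main experiment, split each isolation between hormone and vehicle, with your chosen drug in both. At 40 hours, wash the drug out of both groups in the same way, record spontaneous action potentials, and compare firing rates within each isolation.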